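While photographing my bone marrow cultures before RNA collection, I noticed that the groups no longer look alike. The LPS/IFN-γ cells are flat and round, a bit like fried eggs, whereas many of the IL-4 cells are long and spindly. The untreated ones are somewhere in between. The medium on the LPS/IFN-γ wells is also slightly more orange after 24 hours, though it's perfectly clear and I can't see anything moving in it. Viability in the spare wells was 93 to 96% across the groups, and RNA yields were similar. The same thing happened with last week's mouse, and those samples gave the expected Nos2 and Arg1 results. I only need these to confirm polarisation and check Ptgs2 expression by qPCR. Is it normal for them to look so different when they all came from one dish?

Yes, that's normal, and those are the classic shapes. Macrophages remodel their cytoskeleton as they polarise, so cells from one dish can look very different within a day. LPS/IFN-γ makes them flat and round, IL-4 tends to elongate them, and untreated cells are usually a mixture.

The slightly orange medium fits too, because LPS/IFN-γ cells become strongly glycolytic and acidify it. With clear medium, good viability, similar RNA yields and last week's results, I'd go ahead and collect the RNA.

A few things will help with the qPCR:

- Expect Nos2 and Ptgs2 to be strongly induced by LPS/IFN-γ, and Arg1 to be highest with IL-4. Ptgs2 often peaks within the first several hours, but should still be clearly raised at 24.
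- Some Arg1 in the LPS/IFN-γ group is normal. Retnla or Chil3 gives a cleaner IL-4 readout if you ever want one.
- Check that your reference gene holds steady across groups. Gapdh can shift with glycolysis, so Hprt or Tbp is usually a better starting point.
- Nos2 may be barely detectable in untreated cells, making fold changes huge and variable, so look at the ΔCt values too.

Lyse the cells directly in the wells, since activated macrophages are hard to detach, and keep the photographs as a quick reference for future preparations.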